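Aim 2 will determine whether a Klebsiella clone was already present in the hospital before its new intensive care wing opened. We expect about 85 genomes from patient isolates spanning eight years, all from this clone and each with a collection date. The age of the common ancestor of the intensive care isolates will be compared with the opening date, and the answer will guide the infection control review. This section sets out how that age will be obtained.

The comparison depends on a dated tree whose root is unknown. We will therefore use BactDating for both rooting and dating, adopting the package whole.

We will not rely on regression rooting. TreeTime and rtt followed by node.dating misplace the root often enough to fail diagnostics on roughly 20-40% of simulated strict-clock trees from constant-size populations. BactDating, treedater and LSD fail on about 5% or fewer. These rates may not transfer to hospital data, and they do not measure date error, so we will assess the effect on our date directly.

1. We will run posterior predictive and residual checks in DiagnoDating, testing residuals on posterior trees because point estimates can be falsely rejected.

2. Any TreeTime result will be repeated with unchanged settings and the BactDating root fixed. We will compare roots, diagnostics and the ancestor's date.

3. Failure under the regression root alone will point to rooting. Failure under both will prompt examination of the root, clock model, recombination, population structure and temporal signal.

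We will report the BactDating interval with both checks, stating whether the choice of root moves the ancestor across the opening date.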